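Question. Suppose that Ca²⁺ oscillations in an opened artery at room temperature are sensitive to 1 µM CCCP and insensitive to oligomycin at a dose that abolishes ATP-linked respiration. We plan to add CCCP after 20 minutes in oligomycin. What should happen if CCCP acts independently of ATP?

Model answer. Underdosing is the obvious worry, but this dose stops ATP-linked respiration.

Inferring mechanism from a blocker can mislead when it suppresses the signal by a second route. Unlabelled antibody fragments, for example, can displace some nonspecific binding of a peptide-bearing tracer, inflating apparent receptor binding. Likewise, oligomycin can mimic CCCP by raising reactive oxygen species. Findings vary between laboratories, so inhibition by oligomycin calls for a mitochondrial antioxidant test and oxidant measurements.

That error requires an inhibition to misattribute, and these oscillations are insensitive to oligomycin. The usual reading holds: lost mitochondrial ATP synthesis is an unlikely explanation. Combine the drugs as planned. Oligomycin prevents CCCP from draining ATP through the reversed synthase, so if CCCP acts independently of ATP, it should still suppress the oscillations.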